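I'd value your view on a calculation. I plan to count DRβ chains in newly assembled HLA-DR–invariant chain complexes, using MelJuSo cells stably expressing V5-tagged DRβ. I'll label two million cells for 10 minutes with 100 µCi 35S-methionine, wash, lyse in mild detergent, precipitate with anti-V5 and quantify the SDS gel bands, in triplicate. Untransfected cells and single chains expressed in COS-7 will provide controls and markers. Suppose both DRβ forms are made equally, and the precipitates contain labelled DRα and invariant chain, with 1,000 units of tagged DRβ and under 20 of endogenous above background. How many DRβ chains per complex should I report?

Let's write down the predictions first. With equal synthesis and random mixing, a labelled endogenous β chain has a one-in-two chance of a tagged partner in a two-β complex, and a three-in-four chance in a three-β complex. Against 1,000 tagged units, we would expect roughly 500 or 750 endogenous units, assuming similar methionine content. We see under 20.

If a count of one turned out wrong, what would our controls have missed? We might suspect the short pulse, because a new chain's partners may be older and unlabelled. But anti-V5 captures unlabelled tagged chains too, so labelled endogenous β joining them would still appear. Even if we catch three-β complexes partway through stepwise assembly, we would expect roughly 400 units.

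Alternatively, much of the tagged signal could be free β that has not yet assembled. That would shrink the expected endogenous band, but about 95% would have to be unassembled to push it below 20. Labelled DRα and invariant chain in the precipitate show that new chains are entering complexes within the pulse. Unless those bands are mere traces after allowing for methionine content, so extreme a shortfall is unlikely.

Finally, could the complexes fall apart in the lysate? We would need almost complete separation of the αβ units while they retained invariant chain. Mild detergent generally preserves both invariant chain trimers and their association with class II, so that is also unlikely.

We should report one DRβ chain per newly assembled complex, as recovered under these conditions. Endogenous β is below 2% of the tagged signal, at least twentyfold less than the multi-β models predict. This describes complexes formed within the ten-minute pulse, and we would need a chase to say whether they keep that composition later.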